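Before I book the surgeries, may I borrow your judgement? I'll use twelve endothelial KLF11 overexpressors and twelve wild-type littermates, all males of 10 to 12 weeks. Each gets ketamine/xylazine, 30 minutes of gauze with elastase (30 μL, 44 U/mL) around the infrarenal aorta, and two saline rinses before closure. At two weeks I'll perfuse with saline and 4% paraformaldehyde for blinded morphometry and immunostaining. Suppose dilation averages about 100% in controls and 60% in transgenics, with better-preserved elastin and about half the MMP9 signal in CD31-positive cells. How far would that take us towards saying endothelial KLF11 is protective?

My first thought is whether elastase could strip the endothelium I want to measure. Applied from outside, it must cross the adventitia and media, while flowing blood supplies abundant protease inhibitors at the lumen. Exposure is brief, followed by rinsing and two weeks for repair. To create the MMP9 difference, cell loss would have to be extensive, persistent and unequal between genotypes. That seems unlikely, would show in the CD31 staining, and wouldn't explain away the smaller diameters.

I also wonder whether lower MMP9 is a cause of protection or simply reflects a milder lesion. Either could give a twofold difference, so that limits the mechanistic claim, but the protection rests separately on diameter and elastin. A roughly 0.5 mm aorta would reach 0.8 mm instead of 1.0 mm, which is readily measurable with matched perfusion.

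I'd book the surgeries. Those results would be good evidence that endothelial KLF11 overexpression limits elastase-induced dilation and elastin damage at two weeks in young male mice, accompanied by lower endothelial MMP9. Showing that native KLF11 is needed would take an endothelial knockout, and showing that MMP9 mediates the benefit would take a separate intervention.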